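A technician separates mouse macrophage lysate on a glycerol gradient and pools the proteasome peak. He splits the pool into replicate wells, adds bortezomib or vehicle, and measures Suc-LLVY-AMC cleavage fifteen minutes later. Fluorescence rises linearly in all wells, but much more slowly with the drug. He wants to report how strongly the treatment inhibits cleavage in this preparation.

**1. When would he need PA28 and LMP7 blots?**

He would need them to detect loss of either protein from cells, which cleavage can miss. Published findings are mixed, so that use requires checking with his own knockout controls.

**2. Does that concern apply here?**

It does not. All wells came from one pool and contain the same proteins, and his question concerns activity itself.

**3. What should he report?**

Using blank-corrected slopes, he should calculate percent inhibition as 100 × (1 − treated rate/vehicle rate), and give the drug concentration and replicate variation.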